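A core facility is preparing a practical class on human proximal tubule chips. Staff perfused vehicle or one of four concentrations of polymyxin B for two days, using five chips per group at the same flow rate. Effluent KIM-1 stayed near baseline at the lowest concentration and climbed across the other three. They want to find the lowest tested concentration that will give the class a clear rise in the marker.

KIM-1 appears in effluent when tubule cells express the protein and shed its outer portion into the passing medium. At steady state, what leaves the chip equals what is shed, so release rate = effluent concentration × flow rate. Because every chip had the same flow, that term cancels between groups, leaving fold change = treated concentration / vehicle concentration for matching collection periods.

This ratio measures release. It can mislead when a flat value for an unfamiliar compound is taken as absence of injury on the strength of a polymyxin B control, since some compounds kill cells without increasing shedding. Here the compound being tested is polymyxin B itself, it plainly raises the marker in these chips, and release is the quantity of interest. The ordinary dose comparison therefore answers the question.

Take one value per chip, log-transform it, and compare each dose with vehicle using Dunnett's test. Choose the lowest concentration whose increase is significant and stands well clear of the scatter between chips. Record the bottom dose as giving no detectable increase in KIM-1 release.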